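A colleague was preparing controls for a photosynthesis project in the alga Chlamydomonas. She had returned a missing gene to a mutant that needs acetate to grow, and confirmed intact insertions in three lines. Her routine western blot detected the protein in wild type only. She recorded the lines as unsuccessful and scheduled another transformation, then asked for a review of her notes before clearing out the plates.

The lines should be kept, because growth may require less protein than her blot detects. In Mycobacterium marinum, for example, esxB/esxA complements can regain roughly normal intracellular growth without visible EsxA. That limited precedent may not extend to algae, so she should test all three lines in light without acetate, beside wild type and the mutant, in three independent experiments. Using fold growth at a preselected time, she should calculate (line − mutant)/(wild type − mutant). Values repeatedly near one would establish restored growth despite the empty lanes.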